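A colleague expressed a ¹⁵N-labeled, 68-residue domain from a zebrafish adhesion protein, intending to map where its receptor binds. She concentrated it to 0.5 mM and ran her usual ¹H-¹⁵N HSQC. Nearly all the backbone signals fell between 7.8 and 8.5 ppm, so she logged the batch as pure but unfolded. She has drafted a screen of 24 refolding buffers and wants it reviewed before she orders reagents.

NMR lines broaden as particles grow, so a folded domain that aggregates can lose its dispersed peaks and show only its flexible parts. Her screen should wait. She should dilute an aliquot to about 20 μM, add CHAPS stepwise to about 10 mM at fixed pH and temperature, and collect much longer HSQCs. If many dispersed peaks emerge, the batch is probably folded and worth keeping. Because CHAPS may impede binding, she should also add unlabeled domain to ¹⁵N-labeled receptor without detergent, watching for peaks that fade or move.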